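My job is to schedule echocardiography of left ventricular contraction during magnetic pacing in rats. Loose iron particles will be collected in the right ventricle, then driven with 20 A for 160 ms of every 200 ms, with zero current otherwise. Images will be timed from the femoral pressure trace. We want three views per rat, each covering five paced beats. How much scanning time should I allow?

The coil will distort the ECG, but our timing comes from pressure, so I can leave that aside.

What bothers me is how little of the cycle is left for resetting. Anything that works by repeated knocks needs time to come away between them, or the knocks merge into leaning. Here the particles get just 40 ms to loosen from the ventricular wall. That is probably why this timing yields only a couple of captured beats in rats, although the iron stays in place. I could book a whole day and come away with almost nothing but sinus beats, perhaps mislabelled as paced.

The timetable therefore depends on reversing the two intervals. The field needs to be absent for most of the cycle, and we must put up with losing some particles. After steady collection through injection and another 30–60 seconds, I'll specify square pulses of 20 A for 40 ms, followed by 160 ms at a measured zero, using a low-coercivity core. Even then I can count on only about 4–20 seconds. I'll have the probe positioned before pulsing starts, plan on one view per rat, and keep only beats synchronized with the pulses.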